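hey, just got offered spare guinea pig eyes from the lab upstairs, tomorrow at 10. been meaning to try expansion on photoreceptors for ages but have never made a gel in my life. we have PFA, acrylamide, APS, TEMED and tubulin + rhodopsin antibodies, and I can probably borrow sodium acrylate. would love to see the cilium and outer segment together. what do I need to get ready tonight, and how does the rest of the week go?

Take them, and use U-ExM. Tonight, secure the sodium acrylate and find bis-acrylamide, which your list lacks, plus SDS, Tris, secondaries and poly-lysine. Check that your acrylamide isn't premixed with bis and that your primaries come from different species. If anything's missing, fix the tissue and hold it in cold PBS for a few days.

Make monomer solution with 19% sodium acrylate, 10% acrylamide and 0.1% bis in PBS, and freeze it in 90 µl aliquots. Reject acrylate that dissolves cloudy or deep yellow. Denaturation buffer is 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9. Cast a blank gel for practice, wearing gloves, since acrylamide is neurotoxic.

Tomorrow, bring the eyes down on ice and remove the cornea, lens and vitreous. Fix one eyecup in 4% PFA for about 15 minutes, and another for 3 hours followed by 24 hours in 2%, running it a day behind. Brief fixation is enough for cilia, but in dogs the long schedule preserves outer segments better and still expands well. Guinea pig may differ, so try both. After fixation, gently cut 1 to 2 mm pieces of retina and leave them overnight at 37°C in 1.4% formaldehyde and 2% acrylamide in PBS. Freeze a spare eyecup in OCT after sucrose, because 10 to 20 µm cryosections are a good fallback.

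On day two, soak pieces in monomer on ice for 90 minutes. Replace it with fresh monomer containing 0.5% each of TEMED and APS, added last, and quickly cover with a coverslip on spacers. Allow 15 minutes on ice and 90 minutes at 37°C, kept humid. Denature for 90 minutes at 95°C, then expand in three changes of water, expecting roughly fourfold growth.

On day three, cut thin cross-sections with a razor so the photoreceptors lie sideways, shrink them in PBS, and add primaries overnight at about 1:250 in 2% BSA. On day four, wash, give secondaries three hours at 37°C, wash again and re-expand. Image on poly-lysine-coated glass to stop drift, looking for the tubulin stalk at the base of each rhodopsin-positive outer segment. Put tubulin in your best channel, since rhodopsin is usually much brighter. Judge the two fixations by rhodopsin against an unexpanded section, because cilia can look normal even when outer segments are broken or swollen.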